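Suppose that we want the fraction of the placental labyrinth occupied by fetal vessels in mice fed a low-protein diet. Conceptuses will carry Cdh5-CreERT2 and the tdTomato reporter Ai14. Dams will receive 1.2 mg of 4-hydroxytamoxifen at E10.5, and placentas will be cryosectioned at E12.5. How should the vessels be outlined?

The convenient outline is the fluorescence, but that lets one label define a cell type in an organ with unusual residents. A label earns its reputation among the cells surveyed, and elsewhere may include others. In cultured mouse marrow, for example, the usual dendritic cell markers also collect precursors, whose appetite for antigen is then credited to dendritic cells.

Here the extra population is trophoblast, probably because it too expresses Cdh5. It lines maternal blood spaces, so tracing every red rim would overestimate fetal vasculature.

This pulse labels most fetal endothelium and about 70% of hematopoietic progenitors, but also sinusoidal giant cells and MCT1-positive syncytiotrophoblast layer I. MCT4-positive layer II stays unlabeled. Outline vessels with Endomucin or CD34. On adjacent sections, image tdTomato with both MCT1 and MCT4 by confocal microscopy, since MCT4 alone makes trophoblast appear spared. Assign signal on the maternal side of the MCT4 band to trophoblast, and leave the spaces it borders out of the vessel fraction.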